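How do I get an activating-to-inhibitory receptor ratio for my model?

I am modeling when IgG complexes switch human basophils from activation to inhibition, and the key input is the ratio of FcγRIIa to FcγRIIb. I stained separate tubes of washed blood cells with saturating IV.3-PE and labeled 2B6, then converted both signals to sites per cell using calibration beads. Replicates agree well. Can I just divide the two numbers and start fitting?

Remeasure the numerator first. Saturating IV.3 also binds FcγRIIb, which dominates on basophils, so your ratio is probably tilted toward activation. Dilution, generic Fc block and background subtraction won't fix that.

In every FcγRIIa tube, incubate cells on ice in azide buffer with 10 µg/mL unlabeled aglycosylated 2B6 (N297Q) for about 15 minutes, then add IV.3 without washing. Keep this block out of your FcγRIIb tubes.

Experience varies among labs, so confirm that blocking takes B cells to near background while monocytes hold steady. Then divide, using the blocked count.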